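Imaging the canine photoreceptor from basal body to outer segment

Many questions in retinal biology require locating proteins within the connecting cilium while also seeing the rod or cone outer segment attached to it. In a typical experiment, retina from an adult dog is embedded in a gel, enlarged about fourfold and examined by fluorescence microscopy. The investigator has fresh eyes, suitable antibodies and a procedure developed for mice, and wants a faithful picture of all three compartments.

Fixation is the decisive step. The mouse schedule, 15 minutes in 4% paraformaldehyde (PFA), leaves canine outer segments severely damaged, probably through inadequate stabilization of their membranes. Cilia still appear normal, so tubulin staining can conceal the loss. Fixing roughly a hundred times longer improves preservation without detectably reducing expansion or relocating ciliary proteins.

1. Dissect away the cornea, lens and vitreous. **Immerse the eyecup in 4% PFA for 3 hours, followed by 2% PFA for 24 hours.**
2. Take 5 mm punches and lift the neural retina off the pigment epithelium.
3. Anchor in 2% acrylamide with 1.4% formaldehyde at 37°C overnight.
4. Soak in initiator-free monomer solution for 90 minutes. Polymerize with initiators for 45 minutes on ice, then 60 minutes at 37°C.
5. Heat in SDS buffer at 95°C for the full 90 minutes, because the long fixation is supported only with this denaturation. Expand and stain.
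6. Assess preservation with rhodopsin and cone arrestin, looking for breakage or swelling relative to an unexpanded section.
7. Assess expansion independently. Final gel diameter divided by initial diameter should be about 4.2. The connecting cilium's acetylated tubulin width divided by 201 nm should be about 3.8, assuming this mouse reference applies to dogs. Centrin should lie inside the axoneme and CEP290 outside.

Similarly fixed frozen tissue is usable as 20 µm cryosections even after a decade, but expect mild outer segment damage. Choose unfrozen punches when shape is critical.

The evidence is sparse, preservation has been assessed only visually, and the shortest sufficient fixation is unknown. Many antibodies work, although brightness may differ, and fine rod actin filaments should not be expected to show after expansion. With a weak antibody or another species, apply these checks to matched tissue under both schedules. Do not presume that the timing transfers to cultured cells or other fixatives.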